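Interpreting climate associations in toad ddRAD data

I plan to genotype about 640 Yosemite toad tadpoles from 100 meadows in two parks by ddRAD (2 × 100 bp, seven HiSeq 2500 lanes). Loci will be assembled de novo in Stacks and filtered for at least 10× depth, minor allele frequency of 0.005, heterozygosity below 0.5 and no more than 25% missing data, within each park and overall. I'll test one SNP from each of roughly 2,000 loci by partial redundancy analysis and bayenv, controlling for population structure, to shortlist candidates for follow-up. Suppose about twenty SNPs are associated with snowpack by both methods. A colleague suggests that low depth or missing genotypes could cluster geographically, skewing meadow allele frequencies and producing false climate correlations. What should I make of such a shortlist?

Your colleague's mechanism is possible, but it needs errors that both shift allele frequencies and track snowpack after correction for structure. If your 10× threshold applies to individual genotypes, the chance of reading only one allele of a balanced heterozygote is roughly 0.2%. Even several times that is tiny beside the sampling error from six or seven tadpoles per meadow, which is roughly 0.14 for a common allele.

Missing calls mostly add noise unless they favor one allele. Restriction-site mutations can do that, but your missingness limit within each park removes the worst loci, and dropout that follows ancestry is partly absorbed by the structure correction. A few meadows could still be poorly covered, so an individual hit might be affected. Explaining most of the list would probably require something systematic, such as high-snow meadows sharing a poor library, and nothing you describe suggests that.

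Agreement between the methods also has limits because they use the same genotypes. Twenty SNPs is about 1% of those tested, so some may be chance associations, particularly rare alleles carried by siblings in one or two meadows.

I would treat the twenty as a reasonable shortlist for follow-up, with geographically clustered missingness unlikely to be its main cause. Plot depth and call rate against snowpack and lane for those loci, and prioritize associations that recur in both parks and survive dropping a single meadow. They are candidate markers for regions associated with snowpack, and demonstrating adaptation is the job of the follow-up.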